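Can a blank be too clean? Imagine detecting a tagged protein in tiny delivery particles with a reaction that gives off light. Your buffer is beautifully dark. But untagged particles can glow a little too, perhaps because their proteins nudge the detection enzyme into action, so you overestimate your protein. Whenever the blank leaves out the package, the package's contribution is counted as contents.

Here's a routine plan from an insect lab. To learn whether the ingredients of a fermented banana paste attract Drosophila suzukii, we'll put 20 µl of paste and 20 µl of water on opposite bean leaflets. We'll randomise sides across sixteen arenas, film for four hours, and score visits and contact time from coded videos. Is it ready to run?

Look for the package. Only one side has a lasting body, and any response to that will be added to the response we want. Banana is our tag, the mound of paste is our particle, and water, possibly gone within ninety minutes, is our buffer. We risk announcing attractive ingredients when the flies are just inspecting a mound.

So, not yet. Water can put the baseline too low, since these flies visit and linger at foodless agar far more. Make a blank of just agar and water, trying 1–2% and confirming that it holds its shape for four hours. Put 20 µl opposite the paste. Then add arenas with agar opposite water, to see how much the blank itself attracts. Analyse the two pairings separately, and judge the ingredients by the paste's margin over agar.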